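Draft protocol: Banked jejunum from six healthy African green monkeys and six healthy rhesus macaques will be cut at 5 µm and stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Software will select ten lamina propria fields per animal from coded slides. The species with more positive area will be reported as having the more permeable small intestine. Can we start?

Comments: Observer bias needn't worry us, since the slides are coded and software picks the fields.

The weakness is that the readout has several sources, and the groups may differ in any of them. A difference in one source then gets credited to another. Ecologists meet this when land cover scores reflect both vegetation and agreement among maps: a plant living in badly mapped country seems to shun nearly every habitat.

Your stains register uptake, retention and resident cells along with leakage. In the colon, healthy green monkeys carry more LPS and MPO than healthy rhesus, as much as some with chronic SIV, yet their epithelium is whole and their peripheral nodes almost free of LPS. If jejunum behaves similarly, which needs checking, you would call a sound intestine permeable. Local staining cannot settle this comparison, so amend the draft:

1. Report each species' values as its own jejunal baseline, against which disease can later be judged.
2. Stain for claudin-3, trace three or four stitched stretches at 100×, and calculate the percentage of length damaged.
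3. Stain axillary nodes for LPS and E. coli.
4. Claim a weaker barrier only if breaks and distant spread support it.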